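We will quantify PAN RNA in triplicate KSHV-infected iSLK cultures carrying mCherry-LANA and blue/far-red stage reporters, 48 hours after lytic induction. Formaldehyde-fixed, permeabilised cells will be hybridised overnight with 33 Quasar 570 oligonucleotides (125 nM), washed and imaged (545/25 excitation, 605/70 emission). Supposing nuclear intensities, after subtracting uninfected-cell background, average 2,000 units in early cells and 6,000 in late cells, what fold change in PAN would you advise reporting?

The measured ratio is 6,000 divided by 2,000, or three. Whether this represents PAN depends mainly on what else enters the channel and whether there is enough probe.

The filters also excite and detect mCherry, which can survive fixation, and a far-red reporter may contribute weakly. Uninfected cells contain neither, so subtracting their background leaves these signals in place. A shared contribution of 1,000 units would make the true ratio fivefold, whereas 100 units would make it only 3.1-fold. The relevant comparison is therefore molecular abundance. PAN accumulates to roughly 100,000 or more copies per lytic nucleus. Even with only a third of the 33 sites occupied, that gives about a million dyes or more. Tagged LANA, at a rough estimate of tens of thousands of molecules with one fluorophore each, should contribute a few percent, although its concentrated dots may be visible. A late far-red reporter could be more abundant, but these filters capture it poorly, and it would need to supply about 2,000 units to turn a true twofold rise into threefold.

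Such abundant RNA could also exhaust the probe and compress the difference. Assuming 100 µL at 125 nM total, there are roughly 2 × 10^11 copies of each oligonucleotide. A coverslip with 50,000 lytic cells, each holding 300,000 transcripts, presents about 1.5 × 10^10 targets. That leaves roughly a tenfold excess, with ample time overnight for binding, so serious depletion is unlikely.

The appropriate report is an approximately threefold higher nuclear PAN FISH signal in late than in early cells at 48 hours, from unsaturated images. An induced, infected, no-probe coverslip would confirm that the reporter contribution is small at each stage. If the values are mean pixel intensities, the ratio describes concentration, and PAN per nucleus requires integrating over the nuclear volume.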